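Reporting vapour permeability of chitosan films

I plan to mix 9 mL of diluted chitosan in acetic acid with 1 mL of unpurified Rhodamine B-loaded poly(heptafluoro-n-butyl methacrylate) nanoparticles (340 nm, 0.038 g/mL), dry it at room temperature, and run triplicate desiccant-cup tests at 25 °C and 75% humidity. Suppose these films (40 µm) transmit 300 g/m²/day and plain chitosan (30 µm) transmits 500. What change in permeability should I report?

Let's follow the water from humid air, through the film, across the air gap and into the desiccant. We weigh that water, so any Rhodamine B escaping the particles is irrelevant: there is no liquid bath and no fluorescence reading.

Transmission falls by 40%, but the composite is thicker. Multiplying by thickness gives us 12 against 15 g·mm/m²/day, and we divide both by the driving pressure, 75% of 3.17 kPa, or 2.38 kPa.

Some of that pressure is lost across the air gap. A centimetre of still air would pass roughly 3,700 g/m²/day, so correcting for such a gap would move the reduction from 20% to about 25%, a modest shift. Now we follow the dispersion. Any surfactant or other nonvolatile residue dries into the film alongside the 38 mg of particles, so the result belongs to the whole formulation.

We should report an apparent water vapour permeability about 20% lower, 5.0 versus 6.3 g·mm/(m²·day·kPa), at 25 °C and a 75 to 0% humidity gradient. We should give both thicknesses, since chitosan's apparent permeability can vary with thickness, and label the 40% figure as the drop in transmission rate.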